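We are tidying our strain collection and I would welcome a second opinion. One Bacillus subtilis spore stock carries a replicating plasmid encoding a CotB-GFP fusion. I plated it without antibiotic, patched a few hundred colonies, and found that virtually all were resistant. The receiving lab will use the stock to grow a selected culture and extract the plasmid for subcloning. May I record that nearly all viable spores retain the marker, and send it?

Yes, record resistant colonies divided by colonies tested, and send the stock. The recipients can streak it on selective agar and verify the extracted plasmid as usual.

That figure would mislead if someone used it as the fraction of glowing spores. Plasmid-borne fusions can leave many spores dark even above 99% retention, and work that depends on labeling calls for a single-copy chromosomal fusion and direct counts. Your recipients need only DNA from resistant descendants, however. Patching measures exactly the property you are recording, so no microscopy or integration is needed.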